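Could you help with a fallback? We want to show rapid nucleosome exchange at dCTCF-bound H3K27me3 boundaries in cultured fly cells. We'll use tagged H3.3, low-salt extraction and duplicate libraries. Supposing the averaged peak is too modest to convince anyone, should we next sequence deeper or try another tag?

Either would only sharpen a measurement of how much is there, and things accumulate by leaving slowly as well as by arriving quickly. Cells given Latrunculin A take in dextran more slowly, for example, yet eventually match controls because they also expel less.

Your H3.3 could similarly be lingering, though this is untested, and a handsomer peak would encourage a claim that is probably backwards. Although H3.3 follows turnover genome-wide, at these boundaries it peaks where metabolically labelled turnover is lower than in nearby chromatin.

Spend the effort on CATCH-IT, which labels new histones, and a nucleosome density map from the same cells. Include GAGA factor sites, where H3.3 and labelling should both rise. At your boundaries, expect a dip, and test whether it survives correction for occupancy.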